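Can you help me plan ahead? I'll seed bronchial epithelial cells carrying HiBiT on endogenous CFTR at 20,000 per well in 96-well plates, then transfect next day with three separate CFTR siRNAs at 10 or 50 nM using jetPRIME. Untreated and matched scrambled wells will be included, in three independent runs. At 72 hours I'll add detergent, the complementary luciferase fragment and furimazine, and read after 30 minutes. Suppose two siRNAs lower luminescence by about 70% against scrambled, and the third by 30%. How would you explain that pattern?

Let's trace where the light comes from. Each tagged CFTR molecule carries one HiBiT, detergent exposes it, and the added fragment completes the luciferase. With fragment and furimazine in excess, we are measuring total tagged CFTR per well, including immature and intracellular protein.

First we ask what transfection does besides delivering RNA. Cationic jetPRIME complexes can stress cells, and duplexes can trigger innate responses or slow growth. Scrambled wells at matched RNA and reagent doses cover the shared effects, and untreated wells show their size. Sequence-specific toxicity remains possible, but to explain the result, two independent sequences would each have to remove most of the cells. That is unlikely and would be obvious under the microscope, particularly if the pattern already holds at 10 nM.

Next we consider the readout. Detergent might extract a membrane protein incompletely, while serum, phenol red and the plate surface can affect light output, and furimazine signal decays slowly. These act alike across wells. The siRNAs change neither the tag nor its surroundings, and any residual polymer is matched, so we have no convincing route to a sequence-specific 70% loss.

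Finally, could old protein mask knockdown? Immature CFTR turns over quickly and mature CFTR over roughly a day or less, so 72 hours allows substantial clearance. Any leftover pool would limit all three siRNAs rather than single out one.

We would therefore read this as real CFTR knockdown with ordinary differences in siRNA potency. Two leave about 30% of the protein, while the third leaves about 70%, probably because its target site is less accessible or its guide strand loads less efficiently. We would take the two strong siRNAs forward at the lowest effective dose, with CFTR mRNA and a parallel viability reading as straightforward confirmation.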